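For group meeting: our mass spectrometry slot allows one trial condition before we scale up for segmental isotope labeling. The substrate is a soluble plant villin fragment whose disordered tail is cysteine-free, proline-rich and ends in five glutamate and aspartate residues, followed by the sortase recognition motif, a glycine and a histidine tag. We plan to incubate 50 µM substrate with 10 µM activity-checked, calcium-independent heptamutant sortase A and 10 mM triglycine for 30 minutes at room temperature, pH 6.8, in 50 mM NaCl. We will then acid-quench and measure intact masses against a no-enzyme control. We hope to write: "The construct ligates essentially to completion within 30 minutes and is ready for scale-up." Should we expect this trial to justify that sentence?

The sentence needs the assay to recognize complete ligation, the equilibrium to favor product, and the enzyme to process this particular substrate quickly.

The assay looks adequate. Losing the histidine tag gives a clear mass shift, ligation and hydrolysis products differ by about 171 Da, and acid quenching fixes the time point. A 200-fold excess of triglycine should suppress reversal and hydrolysis. Although pH 6.8 leaves most of its amine protonated, roughly half a millimolar or more remains reactive. The enzyme needs no calcium, and the tail has no cysteine to form disulfides.

Speed is less secure. Reaching 95% conversion in 30 minutes with 10 µM enzyme requires an effective catalytic efficiency of at least about 170 per molar per second. That is modest for an engineered sortase acting on a good substrate, but the activity check establishes only that the enzyme works. That this motif is a good substrate is being inferred from the word "disordered", which does not guarantee productive binding.

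Here the motif directly follows five acidic residues on a stiff, proline-rich tail, with no spacer. Those charges must sit at the edge of the binding groove, near an enzyme loop that itself carries acidic residues. They could also pair with basic parts of the villin fragment and obscure the motif. At 50 mM NaCl, electrostatic effects extend over roughly 1.4 nm, enough to span several residues. The penalty is unmeasured, but even a reaction that would otherwise reach 95% in ten minutes would reach only about 60% in thirty if slowed tenfold. Extra triglycine cannot compensate, because it acts after the enzyme has engaged and cleaved the motif.

Slow engagement would matter still more at scale, where a protein partner is unlikely to be available in 200-fold excess and longer incubations allow more hydrolysis.

I would therefore not count on this trial justifying the sentence, since partial conversion is a substantial risk. Before spending the slot, make a version with a short glycine-serine spacer ahead of the motif and compare it with the original in a gel time course using the intended ligation partner. Then submit the better construct for the planned mass measurement, and base readiness for scale-up on its yield with that partner.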